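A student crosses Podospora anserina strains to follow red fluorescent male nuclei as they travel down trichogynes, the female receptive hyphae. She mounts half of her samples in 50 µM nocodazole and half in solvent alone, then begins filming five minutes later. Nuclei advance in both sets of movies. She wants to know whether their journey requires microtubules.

**Do her movies answer this?**
No. She used a yeast dose, and Podospora bundles can survive even 175 µM and might still carry nuclei.

**What should she do first?**
She should mount tubulin-GFP trichogynes in a roughly twofold series from 30 to 350 µM, choosing the lowest dose that clears bundles within five minutes. Expect about 350 µM. Evidence is thin and labs' results are mixed, so her strain needs this check.

**Which stock allows that?**
A 33 mM stock keeps DMSO near 1.1%, which her controls must match.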